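A process can show every sign of being under way and still be unable to finish. I met this twice in today's reading. In some Arabidopsis mutants, chromosomes seem repaired during the first meiotic division, only to break apart in the second. Attachment to their sisters probably disguises the damage until the two separate.

Then there are nerve terminals, where fluorescence shows two fusion proteins together even after cutting a third has abolished transmitter release. The two probably form an incomplete complex. Each observation is real, but stops short of the demanding step.

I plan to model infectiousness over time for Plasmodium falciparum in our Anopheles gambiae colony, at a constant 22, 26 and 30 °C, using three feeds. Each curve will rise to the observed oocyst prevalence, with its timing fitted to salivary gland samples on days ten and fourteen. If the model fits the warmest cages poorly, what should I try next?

I have let an early marker fix the height of the final outcome. Any model built like that has to explain permanent failures as latecomers. Oocysts are my seemingly mended chromosomes or paired proteins, and gland sporozoites are the real test. If I just lengthened incubation to improve the fit, I would conclude that heat slows the parasite, and predict infectious mosquitoes that never arrive.

In fact, successful infections are quick at 30 °C, about 90% complete by day eleven. What changes is how many established infections succeed: nearly all at moderate temperatures, far fewer above 28 °C, and roughly 14% at 30 °C, though that value needs confirming. So I'll free the plateau by writing p(t) = O × C × F(t), for oocyst prevalence, conversion and the fraction of successful infections completed. I'll sample 10–60 mosquitoes daily until gland prevalence holds steady, fit C separately at each temperature, and check it against the plateau divided by O.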